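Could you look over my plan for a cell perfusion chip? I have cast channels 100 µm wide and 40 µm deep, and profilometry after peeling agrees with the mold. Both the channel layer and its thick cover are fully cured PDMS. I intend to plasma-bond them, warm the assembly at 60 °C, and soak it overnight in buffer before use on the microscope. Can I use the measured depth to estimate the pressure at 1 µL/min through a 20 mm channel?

Your measured depth is suitable. The case where it misleads is water-softening poly(vinyl acetate)/cellulose nanocrystal film, which loses half or more of its channel depth during soaking and thermal bonding unless first heat-pressed on its mold. Your layers are cured PDMS, a crosslinked elastomer that neither softens appreciably in buffer nor flows at 60 °C. You can proceed normally.

1. Punch the ports, clean both faces, treat them with plasma, and bring them together gently.
2. Warm the assembly and soak it as planned.
3. Estimate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], using viscosity μ, length L, flow Q, width w and your measured height h. With a viscosity of 1 mPa·s, your dimensions give about 0.8 kPa.
4. Add the resistance of the tubing, prime away any bubbles, and check for leaks.
5. Confirm the flow by weighing the outflow over a timed interval, guarding against evaporation.

Such a low pressure should hardly deform a thick chip with these dimensions, so you need no pressing step or allowance for lost depth.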